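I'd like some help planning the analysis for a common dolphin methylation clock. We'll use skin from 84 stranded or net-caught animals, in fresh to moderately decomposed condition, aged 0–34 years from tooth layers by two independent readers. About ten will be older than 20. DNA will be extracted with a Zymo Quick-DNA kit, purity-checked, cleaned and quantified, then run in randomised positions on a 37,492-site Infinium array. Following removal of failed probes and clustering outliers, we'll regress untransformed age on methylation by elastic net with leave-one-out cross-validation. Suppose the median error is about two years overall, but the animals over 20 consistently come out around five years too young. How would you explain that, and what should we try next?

Let's ask what separates our ten oldest animals from those that mostly set the calibration. One possibility is decomposition. To produce this pattern, decay would have to be concentrated in the old animals and push their methylation consistently towards younger values. Methylation is chemically stable, and moderate decay mainly fragments DNA, giving noise or failed probes that we screen for. A five-year bias from that source is unlikely, and plotting residuals against carcass condition, allowing for age, is an easy check.

Could the teeth be wrong? Both readers could share an error, so their agreement doesn't guarantee accuracy. But crowded layers and worn teeth usually cause undercounting in old animals. That would make the clock look too old against their recorded ages, which is the opposite of what we see.

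Now consider the fit. Methylation generally changes quickly in early life and more slowly after maturity, yet we are asking for one linear relationship, set mainly by about 74 younger animals. An extra year in an old dolphin brings less change than the model expects, so it gets too few years. The elastic net penalty also pulls extremes towards the mean. Together these can readily give five years of bias while barely affecting the overall median.

We would therefore read this as compression at the old end, caused by slowing methylation change, shrinkage and sparse old animals. Next we should refit using a log-linear age transformation, logarithmic before maturity and linear afterwards, with square-root age as a comparison. We should tune within each fold, back-transform to years and report signed error separately for animals over 20. Giving those animals more weight may help, although adding more old animals would help most. If the bias persists, we should report the oldest as one open-ended class.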